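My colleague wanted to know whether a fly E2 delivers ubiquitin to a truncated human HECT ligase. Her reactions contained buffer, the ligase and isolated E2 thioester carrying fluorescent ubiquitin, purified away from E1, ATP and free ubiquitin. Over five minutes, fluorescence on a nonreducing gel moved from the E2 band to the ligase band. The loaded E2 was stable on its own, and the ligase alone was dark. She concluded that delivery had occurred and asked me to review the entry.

Bands like these arise when labelled ubiquitin leaves one protein and becomes covalently attached to another, taking its fluorescence to a new position on the gel. The question for a reviewer is whether it could have reached the ligase by any other route.

That is a real concern when E1, ATP and free ubiquitin share a tube with the ligase. There, an E2 might promote conjugation merely by being present, so losing a smear on omitting it does not prove that it carried anything. Such an experiment needs a charging assay and a cysteine-to-alanine E2 before transfer can be claimed.

In her tubes, however, all the ubiquitin started on the E2, and there was no E1 to activate any that was released. The E2 thioester was therefore the only donor. Its stability alone shows that the loss depended on the ligase, and the new fluorescent band shows where the ubiquitin went.

I agreed with her reading and signed the entry. She can report transfer to this ligase fragment in vitro without further controls.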